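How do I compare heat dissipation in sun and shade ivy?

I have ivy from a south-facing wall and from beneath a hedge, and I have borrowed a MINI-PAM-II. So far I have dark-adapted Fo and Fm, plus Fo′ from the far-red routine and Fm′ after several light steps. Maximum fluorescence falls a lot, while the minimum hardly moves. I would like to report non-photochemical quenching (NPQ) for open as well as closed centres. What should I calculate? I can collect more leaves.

Check the instrument before interpreting that steady minimum. Built-in far-red can slightly brighten the measuring light, which raises Fo′ but leaves your dark Fo untouched. The real difference is small, so an error of a couple of percent can conceal a quarter or more of a modest open-centre NPQ.

1. At your experimental settings, toggle far-red on an inert fluorescent standard and calculate g = signal on / signal off. Use a non-fluorescent blank to look for additive offsets. Ivy will not do as a standard, because far-red changes its centre closure.

2. Record Fo and Fm on dark-adapted leaves. Apply several intensities of red light, which avoids chloroplast movement. After each, take Fo′ during about ten seconds of far-red, then F′ immediately before a saturating pulse and Fm′ during it.

3. Divide everything recorded under far-red by g, unless your unit shows no effect.

4. Subtract a constant photosystem I signal from all readings, since leaving it in also lowers NPQ. It depends on your detection band, so measure it or try a range around 30% of Fo.

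5. Calculate NPQopen = (Fo/Fo′ − 1) × Fm/Fo and NPQclosed = Fm/Fm′ − 1. Dropping Fm/Fo makes the open value at least five times too small in healthy leaves. Never use an Fo′ calculated from Fm′, which assumes the two states quench equally.

6. NPQ can relax while centres reopen, so cross-check by regressing Fm/F′ − 1 on NPQclosed. Each pair falls within a second, open state first. The slope should match NPQopen/NPQclosed, and the intercept should be near Fm/Fo − 1. Centres must be almost fully and equally open, so omit points under actinic light.

7. Repeat the regression with pulses every 30 seconds through five minutes of recovery. Fit each leaf separately, because photoinhibition and state transitions can move the intercept.

A ratio of roughly two-thirds is plausible for wild-type Arabidopsis, but ivy may differ, so rely on agreement between your own two estimates.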